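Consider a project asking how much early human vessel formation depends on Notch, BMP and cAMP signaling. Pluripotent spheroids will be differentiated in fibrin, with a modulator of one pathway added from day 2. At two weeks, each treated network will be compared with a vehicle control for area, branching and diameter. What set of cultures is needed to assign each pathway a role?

Write a vessel measurement as Y(compound, medium). The effect of a compound in medium m is then E(m) = Y(compound, m) − Y(vehicle, m).

Let b denote basal medium and s denote medium with added VEGF and FGF2. Subtraction gives:

E(s) − E(b) = [Y(compound, s) − Y(compound, b)] − [Y(vehicle, s) − Y(vehicle, b)].

For one human line in fibrin, untreated networks are similar by two weeks, so the second bracket is small. That places no limit on the first bracket. With DAPT it is large: vessels are not evident in s, whereas thinner, shorter vessels cover about the usual area in b. Nor is s always more revealing, since it understates loss with LDN-193189.

Neither effect can therefore be inferred from the other, and all four terms must be measured. Because Y can miss sheets and rounded cells, those need separate scores.

For this project, run each modulator and its vehicle on days 2–12 in LaSR with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, and report both effects for each pathway.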